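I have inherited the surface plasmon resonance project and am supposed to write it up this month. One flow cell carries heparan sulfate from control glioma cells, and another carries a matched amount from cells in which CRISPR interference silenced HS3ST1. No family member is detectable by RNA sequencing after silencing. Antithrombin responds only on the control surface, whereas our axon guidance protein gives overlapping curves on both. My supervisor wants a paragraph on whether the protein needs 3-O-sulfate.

My first thought was to write that it does not, but that was wrong. What is actually on the second surface? The sequencing describes RNA, and antithrombin reports only the motifs it recognizes, however sensitive the instrument. Both could overlook the same 3-O-sulfated structures, and my protein might be binding those. They could even be the majority. There is too little evidence to predict that for our line, so I need to analyze the batches we immobilized.

I will add carbon-13-labeled standards for several 3-O-sulfated motifs to each batch, digest with heparin lyases I and II, add labeled disaccharide standards, and derivatize with 2-aminoacridone. The LC-MS/MS run must include tetrasaccharides, since many of these sites resist further cleavage. Multiplying each native-to-labeled area ratio by its spike gives the amount. I will compare individual species and their sum, and look for shifts in N-, 2-O- and 6-O-sulfation.

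For now, my paragraph will say that binding does not require HS3ST1-dependent, antithrombin-binding sites, and that we have not tested other 3-O-sulfated structures.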